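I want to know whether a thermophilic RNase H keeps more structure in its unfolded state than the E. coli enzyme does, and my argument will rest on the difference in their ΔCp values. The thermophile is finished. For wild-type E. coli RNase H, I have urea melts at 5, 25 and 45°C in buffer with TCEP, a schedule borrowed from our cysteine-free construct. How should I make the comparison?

Secure the E. coli value first. Below 15°C, the wild type's apparent ΔG levels off instead of falling. This depends on one cysteine and survives TCEP, so your cysteine-free construct gives no warning. Keeping 5°C could lower ΔCp by roughly a quarter, masking the difference you seek.

Add duplicates at 15, 35 and 40°C. Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin from 15°C upward, where Ts is the temperature of peak stability and ΔHs the enthalpy there. Report the exclusion, and check the thermophile's coldest points against its own warmer fit before comparing.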